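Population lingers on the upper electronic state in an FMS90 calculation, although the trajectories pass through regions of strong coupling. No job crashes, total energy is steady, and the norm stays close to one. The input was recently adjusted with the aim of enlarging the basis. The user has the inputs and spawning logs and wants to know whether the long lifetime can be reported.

**Likely cause.** Look at omax, especially if it has been raised toward 0.9. A candidate function needs an absolute overlap above omax with its parent at the spawning point, yet below omax with existing functions once propagated back to where spawning mode began. A high setting can thus starve the basis it was meant to expand. A setting near 0.1 can do the same through the duplicate check. An incomplete basis can still conserve norm and energy.

**Fix.** Return omax to between 0.4 and 0.6, rerun the original initial conditions, and report that lifetime. Do not quote the slower result as an upper uncertainty bound.

**Verification.** Try a second value inside the interval, which has not been established for every molecule. Should the populations disagree, count successful spawns and determine where the others fail. With source access, change each criterion independently.

**If the symptom persists.** Confirm that csthresh is low enough to catch each coupling peak as it starts, since its effect can be large. Also reduce poptospawn to 0.01 or lower, because values beyond roughly 0.1 can strand population.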